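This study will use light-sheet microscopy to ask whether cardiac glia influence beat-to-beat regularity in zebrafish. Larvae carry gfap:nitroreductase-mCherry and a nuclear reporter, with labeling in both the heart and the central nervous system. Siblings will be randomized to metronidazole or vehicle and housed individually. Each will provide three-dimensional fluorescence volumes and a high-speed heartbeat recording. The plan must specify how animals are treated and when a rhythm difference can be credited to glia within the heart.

Treatment will be given by caudal vein injection, because immersion would expose central glia and confound the rhythm comparison. The vein drains to the heart, and this route can deplete cardiac cells without a detectable retinal effect.

We will judge selectivity from measurements in each organ. Averaging the dose over the body suggests dilution of around a hundredfold, but ignores the bolus reaching the heart before dispersal. Likewise, penetration into nervous tissue does not establish that an ablating dose arrives. First-pass exposure remains a plausible but unmeasured mechanism.

1. A pilot will compare doses and single versus daily injections from 3 to 5 days postfertilization, bearing in mind that cardiac glia emerge around day 4. We will adopt the lowest exposure that depletes them. Controls will receive vehicle at matching volumes and times.

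2. We will allow about eight larvae per group for the initial cardiac comparison. Retinal group size will follow 16 × (standard deviation / smallest important difference)². If the standard deviation were 15% of the control mean and a 10% loss mattered, this would require 36 larvae per group.

3. On day 6, we will image hearts and retinas with settings held constant across groups, subtract background and compute each organ's mCherry loss as 1 − treated mean / vehicle mean. Nuclear counts will check that dimming reflects missing cells.

4. We will accept selectivity only if cardiac signal clearly falls and the retinal confidence interval excludes our prespecified unacceptable loss. A nonsignificant test alone will not qualify. If both signals fall, we will reduce the dose.

5. We will examine brain, spinal cord and gut directly, since existing support is confined to one driver in young larvae and leaves partial off-target loss possible.

6. We will compare beat-interval variability between groups, then repeat that comparison in laser-ablated larvae and their own sham controls. Matching effects will support a local role for cardiac glia.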